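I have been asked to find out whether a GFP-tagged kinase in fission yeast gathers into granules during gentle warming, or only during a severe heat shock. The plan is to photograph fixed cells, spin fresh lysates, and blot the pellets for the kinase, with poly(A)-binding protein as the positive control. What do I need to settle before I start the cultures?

A pellet only reports what is still assembled after lysis and spinning. In budding yeast at 37°C, Tpk3-GFP shows foci in fixed cells without native pellet enrichment, although Pab1 is enriched. Crosslinking makes Tpk3 enriched too. So my positive control cannot speak for my kinase.

Fission yeast may behave differently, so I will split every culture after treatment, including the unstressed one. Half stays native. Half gets 1% formaldehyde for 1 hour in ice water, then 0.1 M glycine, before washing and lysis. I will clear at 2,000 × g and pellet at 10,000 × g, each for 10 minutes at 4°C. Then I will compare stressed and unstressed pellet-to-supernatant ratios, checking that pyruvate kinase stays soluble.

If native enrichment appears, I will keep native fractionation. Otherwise I will report both results. A difference could reflect fragile binding or clusters made by fixation. I will therefore image live cells at their treatment temperatures, then fix and reimage with identical settings. If foci appear only after fixation, I will withhold the recruitment claim.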